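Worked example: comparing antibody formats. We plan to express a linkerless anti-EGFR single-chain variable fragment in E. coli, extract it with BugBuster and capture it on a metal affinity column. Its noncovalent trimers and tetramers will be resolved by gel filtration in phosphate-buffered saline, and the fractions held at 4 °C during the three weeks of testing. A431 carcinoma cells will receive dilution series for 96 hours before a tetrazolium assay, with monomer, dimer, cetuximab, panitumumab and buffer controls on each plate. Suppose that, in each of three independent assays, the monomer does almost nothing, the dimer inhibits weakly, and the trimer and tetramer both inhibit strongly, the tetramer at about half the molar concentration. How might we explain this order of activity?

These formats share a binding specificity but differ in how many sites each molecule carries. Before crediting valency, it is worth asking what else differs between the fractions.

The trimer and tetramer are held together noncovalently and might interconvert over three weeks. However, their assembly depends on extensive pairing between variable domains on different chains, and species that resolve on a column generally exchange slowly in the cold. Interconversion would make the two fractions more alike, while dissociation would weaken them. Neither readily creates this order, and substantial drift should appear as changing potency across the three assays. Repeating gel filtration at the end would confirm their composition.

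Bacterial contaminants need not cancel against a buffer control, since endotoxin aggregates and detergent micelles can elute early, nearer the larger species. Yet affinity washing and gel filtration should remove most detergent, and A431 cells are not especially sensitive to endotoxin. Carryover would have to be strongly inhibitory after dilution in both fractions, which is unlikely.

The concentration scale also does not cancel. At equal molarity, a tetramer supplies four thirds as much protein and as many sites as a trimer. Half the molar concentration therefore means two thirds as many sites, so the twofold advantage is about 1.5-fold per site. This trims the difference without reversing it.

The likeliest explanation is increasing avidity with valency. The monomer dissociates readily and competes poorly with EGFR ligands, the dimer holds somewhat better, and the trimer and tetramer engage several receptors on the densely covered A431 surface, giving sustained blockade. Receptor crosslinking and downregulation may contribute, although the tetrazolium assay cannot separate these mechanisms. Cetuximab and panitumumab can work well with only two sites because their affinity and geometry differ. The main gain comes between dimer and trimer, with a modest further benefit from the fourth site.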